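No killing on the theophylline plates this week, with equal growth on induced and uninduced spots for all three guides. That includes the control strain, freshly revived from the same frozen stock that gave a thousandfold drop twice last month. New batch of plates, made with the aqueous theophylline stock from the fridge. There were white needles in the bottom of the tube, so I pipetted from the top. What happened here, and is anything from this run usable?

Your plates almost certainly had too little theophylline. The needles were theophylline that crystallised in the cold, so the liquid on top was weaker than labelled. It dissolves to only about 40 mM in water at room temperature, and considerably less in the fridge. Failure of your proven control fits that well.

Make a fresh 25 mM stock (4.5 mg/mL), warm until completely clear, filter sterilise and keep it at room temperature. Add it to agar at about 55 °C to last month's concentration, allowing for the volume, which is 40 mL per litre for each 1 mM. You can also dissolve the powder directly in the medium at 180 mg per litre for each 1 mM.

Repeat the dilution spots for all three guides, with the control on new plates, this week's batch and plates without inducer. Killing on the new plates alone confirms the diagnosis. If the control survives those too, check the antibiotic and light conditions, then revive it again and sequence the nuclease cassette.

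This run says nothing about guide quality, so don't drop any guides or bother screening the induced spots. It does show that the strains are viable, and the uninduced spots are fine for starting the repeat. Avoid cells from the induced plates, where partial induction may have enriched escapers.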